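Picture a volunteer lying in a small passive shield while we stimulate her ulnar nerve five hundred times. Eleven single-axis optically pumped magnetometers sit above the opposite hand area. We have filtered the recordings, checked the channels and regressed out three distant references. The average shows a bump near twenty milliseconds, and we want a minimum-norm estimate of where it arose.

Invert now, and leftover interference may misplace that bump. So try homogeneous field correction. Put the unit sensor orientations in the rows of N, multiply data and lead field by I − N pinv(N), and invert at rank eight, having spent three dimensions.

Your bump may halve! But the noise can fall further, so height alone misleads. Divide the absolute peak-minus-baseline difference by the baseline standard deviation, with and without correction, at sensors and source. Systems differ, so keep the correction only if that ratio improves and the source makes anatomical sense.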